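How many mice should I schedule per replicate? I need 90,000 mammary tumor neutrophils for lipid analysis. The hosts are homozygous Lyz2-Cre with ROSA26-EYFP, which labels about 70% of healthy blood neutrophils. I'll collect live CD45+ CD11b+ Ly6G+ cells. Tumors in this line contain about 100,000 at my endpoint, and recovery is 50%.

Best answer: A coverage figure from another tissue makes me pause, because labels can miss more cells than expected and shrink any harvest that relies on them. Similarly, cells given several plasmids often express only some, for unknown reasons.

In mammary tumors, even homozygous Lyz2-Cre can mark only a fifth of neutrophils. The cause is unknown and labs report mixed results, so check that fraction in any experiment that selects on EYFP.

Your gate, though, uses antibodies alone. Dark and fluorescent neutrophils land in the same tube, so poor labeling cannot reduce your yield. Multiply 100,000 by 0.5 for 50,000 cells per mouse, and schedule two mice per replicate.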